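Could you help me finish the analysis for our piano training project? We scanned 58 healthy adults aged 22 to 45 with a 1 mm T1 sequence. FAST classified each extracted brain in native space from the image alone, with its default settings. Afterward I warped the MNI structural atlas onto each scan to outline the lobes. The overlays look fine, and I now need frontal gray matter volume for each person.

A hasty review would wrongly reject your segmentations on seeing "MNI" beside "FAST". That concern applies when standard MNI tissue priors initialize or guide FAST, introducing a bias that can also pass into cohort priors averaged from its outputs. Your atlas arrived after classification and only marks the lobes, so it cannot have steered the tissue estimates. Keep what you have. For each participant, sum the gray matter fractions in `pve_1` within the binary frontal mask, multiply by the voxel volume in cubic millimeters, and divide by 1,000 to report milliliters.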